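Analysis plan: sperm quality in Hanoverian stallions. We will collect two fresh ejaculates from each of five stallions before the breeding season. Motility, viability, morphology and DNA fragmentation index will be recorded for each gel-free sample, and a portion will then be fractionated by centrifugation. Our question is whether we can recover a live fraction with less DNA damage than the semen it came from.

The primary fraction will be the band between 20% and 30% iodixanol. A plain 20%/40% interface is unsuitable because dead and DNA-fragmented sperm also float on 40%; they separate from intact sperm at about 30% (1.163 g/ml).

Extended semen will be mixed 1:1 with 60% iodixanol, layered between 40% below and 20% above (2 ml each), and centrifuged at 1,000 × g for 20 minutes at room temperature. Because these boundaries rest on few stallions, every band will be compared with unprocessed semen to confirm that damage concentrates on the cushion.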